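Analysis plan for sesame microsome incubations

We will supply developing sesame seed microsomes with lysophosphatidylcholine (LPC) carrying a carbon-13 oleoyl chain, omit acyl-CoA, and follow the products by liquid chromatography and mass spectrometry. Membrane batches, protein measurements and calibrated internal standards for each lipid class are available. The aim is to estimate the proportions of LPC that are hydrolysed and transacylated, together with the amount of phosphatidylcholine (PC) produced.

Each batch's endogenous LPC will be quantified before dosing, and the tracer added per tube, A, will be set at or just below the endogenous amount, E. A generous fixed dose would improve detection but could make hydrolysis dominate and conceal transacylation. Because that effect rests on sparse evidence from safflower, we will also examine 0.5, 1, 2 and 5 times E. Incubations will be sampled over 15 minutes at 30 °C.

Signals will be corrected for natural isotope abundance and expressed as nmol of labelled chains, with doubly labelled molecules counted twice. T will comprise chains in PC and diacylglycerol, since new PC probably passes into diacylglycerol. H will comprise labelled free fatty acid. The primary outcome will be T/(T + H).

PC production will be estimated as T/(2f), where f = A/(A + E), assuming that tracer and native LPC behave alike. Omitting f would understate production about twofold.

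Phospholipase A2 digestion will test for the roughly even positional labelling expected of transacylation. Conclusions will be restricted to partitioning in vitro.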